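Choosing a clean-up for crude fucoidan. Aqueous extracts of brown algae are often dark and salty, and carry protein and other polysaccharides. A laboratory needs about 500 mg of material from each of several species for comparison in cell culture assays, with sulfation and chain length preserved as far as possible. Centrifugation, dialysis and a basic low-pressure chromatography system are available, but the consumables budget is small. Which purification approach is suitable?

I'd use calcium precipitation, ethanol precipitation and dialysis, which are cheap and gentle at this scale. Start with about 30 to 50 g of dried alga per species, prewashed with 80% ethanol to remove pigments and some phenolics.

Add calcium chloride to the aqueous extract to 2%, chill overnight and centrifuge. This removes alginate but can leave some dissolved and take fucoidan with it, so keep the pellet and check it for fucose if yields are low. Precipitate the supernatant with three volumes of ethanol, redissolve, dialyse cold against water (3.5 kDa cutoff) and freeze-dry. Keep near neutral pH, since hot acid strips sulfate and shortens chains.

If laminarin, alginate, protein or colour persists, use reusable anion-exchange resin, washing with 0.2 M NaCl, eluting stepwise to 2 M and dialysing again. Apply the same procedure to every species.

Before cell work, measure fucose, uronic acid, sulfate, phenolics and endotoxin, since the last two can mimic fucoidan activity.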